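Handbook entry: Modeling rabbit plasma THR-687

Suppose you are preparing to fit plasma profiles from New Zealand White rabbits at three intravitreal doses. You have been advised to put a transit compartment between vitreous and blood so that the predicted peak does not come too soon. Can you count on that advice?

Yes, it describes THR-687 much better, although its peak remains somewhat early.

1. Simulate both models, because direct transfer predicts two hours for a peak that takes roughly 12–24.
2. Check your timing, since labs and drugs differ. Sample densely from the first hour through three vitreal half-lives, and sparsely to six.
3. For a late peak, pass vitreal output k1·A through an initially empty compartment, dB/dt = k1·A − k2·B, so plasma receives k2·B gradually.
4. Fit one k2 across doses, and extend future sampling past the fitted peak to cover the remaining lag.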